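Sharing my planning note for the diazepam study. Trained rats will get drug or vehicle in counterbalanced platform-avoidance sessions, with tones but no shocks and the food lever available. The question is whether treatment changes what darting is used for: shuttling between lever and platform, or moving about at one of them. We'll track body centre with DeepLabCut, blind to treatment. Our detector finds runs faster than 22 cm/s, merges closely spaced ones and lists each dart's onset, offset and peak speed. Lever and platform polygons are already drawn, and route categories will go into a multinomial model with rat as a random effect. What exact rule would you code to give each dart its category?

The obvious rule is to look up the polygon at each dart's onset and offset. But those timestamps mark where speed crosses 22 cm/s, so the acceleration and braking have already been discarded. A fast shuttle might stay above threshold almost from lever to platform, while a slower one exceeds it only in the middle. Diazepam can slow rats, so identical journeys could lose their endpoints more often under drug, making a speed change look like a route change. Blinding and counterbalancing wouldn't fix that, and I think it is a substantial risk.

Merging loses something too. A quick trip out and back can start and end at the lever and appear local, so I need the sequence of zones visited. Tracking jitter worries me less, because light smoothing and a brief occupancy requirement should handle it, provided the lever polygon covers the body centre of a pressing rat.

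I would therefore use each dart to locate its whole movement bout. On the smoothed track, extend backwards from onset and forwards from offset to the nearest pause, defined as speed below 5 cm/s for at least 0.3 seconds. Count darts sharing a bout as one event. List the polygons occupied for at least 0.1 seconds, including during the two bounding pauses. These cutoffs are my starting estimates, to be checked on blinded clips and then frozen.

Then assign categories in this order. If a tracking gap or session boundary hides either pause, mark the event unclassifiable. If the list contains both polygons, call it shuttling, with direction taken from the first crossing and round trips included. If both pauses lie in the same polygon and the path stays within half a body length of it, call it local to the lever or local to the platform. Call everything else other, and give the model one row per classified bout.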